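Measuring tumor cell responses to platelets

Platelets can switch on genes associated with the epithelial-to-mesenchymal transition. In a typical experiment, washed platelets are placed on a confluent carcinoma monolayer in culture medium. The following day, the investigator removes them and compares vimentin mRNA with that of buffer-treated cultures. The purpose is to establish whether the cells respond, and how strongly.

Most investigators first add platelets directly to the medium and, if little happens, increase their number. This can underestimate responsiveness, because the medium's calcium probably allows nonspecific activation while platelets are still in suspension. Partial chelation should be tried before extra platelets, serum withdrawal or thrombin.

Supply fresh medium, add EGTA approximately equimolar with its calcium, and immediately introduce platelets at 2 × 10⁷/mL. Rinse and isolate RNA 18–20 hours later. For DMEM, which contains about 1.8 mM calcium, begin at 2 mM. Concentrations over 3 mM can virtually eliminate induction.

Because the margin is small and the supporting evidence sparse, titration is essential. Compare 0, 1, 1.5, 2, 2.5 and 3.5 mM in cultures receiving platelets, buffer or 20 ng/mL TGF-β. The correct dose maximizes the platelet effect while preserving basal expression, TGF-β responsiveness and adherence. Media with less calcium require their own, lower series.

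Examine basal vimentin before labeling any line a poor responder, since high resting expression reduces fold induction. Chelation may also confound experiments on cell junctions or calcium-dependent aggregation.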